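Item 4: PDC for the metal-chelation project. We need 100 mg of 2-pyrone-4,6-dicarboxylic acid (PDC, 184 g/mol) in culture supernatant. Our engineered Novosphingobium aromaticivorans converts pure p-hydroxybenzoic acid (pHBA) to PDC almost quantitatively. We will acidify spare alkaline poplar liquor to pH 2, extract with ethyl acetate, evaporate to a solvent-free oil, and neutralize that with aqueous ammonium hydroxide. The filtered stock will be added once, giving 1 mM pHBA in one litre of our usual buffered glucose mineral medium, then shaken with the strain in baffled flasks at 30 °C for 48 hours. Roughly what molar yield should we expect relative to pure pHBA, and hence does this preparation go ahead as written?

One litre at 1 mM gives us 184 mg of PDC at full conversion, so we need about 54% to reach our target. What we are taking on trust is that the strain treats pHBA in a crude extract as it treats the pure compound, and we should ask what could cost us nearly half.

Our strongest suspect is acetate. Alkali strips acetyl groups from poplar, and acetic acid follows pHBA into ethyl acetate at pH 2, potentially in considerable molar excess. It could slow growth or push the pH upward as it is consumed. But evaporation to an oil removes much of it, and the remainder enters buffered, nearly neutral medium as the relatively harmless anion. The accompanying ammonium should likewise be modest at this dose, and is an ordinary nitrogen source.

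We also carry over phenolics, which could inhibit cells or compete for enzymes. That would matter in a concentrated feed, but pHBA is a major extractable aromatic in poplar alkaline liquor, so dilution to 1 mM should leave its companions dilute too. This organism handles such compounds well, and several, including vanillate and syringate, can feed PDC formation. They could lift our apparent yield above 100% when we count only pHBA as substrate.

Most sodium salts and polymeric lignin stay behind during extraction, and the solvent is gone before the cells see the stock. With a single addition, nothing builds up through repeated feeding. Glucose supports growth as usual, and 48 hours in baffled flasks is generous for oxidizing one millimole of substrate.

We should expect roughly the same molar yield as with pure pHBA, about 90 to 100% and possibly a little more, giving around 165 to 185 mg of PDC. The exact figure is an estimate, but we are very likely to clear 100 mg. The preparation goes ahead as written.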